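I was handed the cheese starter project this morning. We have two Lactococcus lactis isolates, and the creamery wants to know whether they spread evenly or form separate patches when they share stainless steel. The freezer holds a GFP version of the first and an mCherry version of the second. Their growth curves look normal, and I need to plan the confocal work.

If I saw red patches, could I attribute them to the isolate? Not yet. An mCherry construct can clump one Streptococcus mutans isolate and spare another. The evidence is slight, and I don't know whether it extends to lactococci, but growth curves cannot show me shape.

I'll make the two missing color versions, then image all four individually on steel beside the untagged parents, with one counterstain for everything. Any version that repeatedly differs from its parent beyond replicate scatter is out. Only then will I pick my green and red partners.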